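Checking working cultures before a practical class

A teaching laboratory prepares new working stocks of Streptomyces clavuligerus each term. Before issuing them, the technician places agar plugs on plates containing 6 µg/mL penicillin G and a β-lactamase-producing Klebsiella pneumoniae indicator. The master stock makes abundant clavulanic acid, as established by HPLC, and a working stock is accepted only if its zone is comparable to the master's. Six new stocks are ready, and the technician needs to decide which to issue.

The customary plates are suitable for this job. Penicillin dose becomes a concern when a blank plate is taken to mean that an isolate makes no inhibitor. Weak activity can be invisible at 6 µg/mL, probably because partly inhibited β-lactamase still protects the indicator, so searches among unknown isolates need plates at 0, 6 and 60 µg/mL. Here, however, acceptance depends on matching an abundant producer. A stock too weak to register would be rejected anyway, and detecting its residual activity would change no decision. The technician can proceed as usual.

1. Grow the six stocks and the master side by side on one batch of soy agar. Sample them together on day 7 or 8, since production changes with culture age.

2. Add 10 µL of 60 mg/mL penicillin G to each 100 mL of cooled molten agar, giving 6 µg/mL. Seed it with the indicator and pour to a uniform depth. Pour penicillin-free plates as well, to reveal any direct antibiotic effect.

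3. Cut plugs of equal size and place replicates on both kinds of plate. Include a master plug and a sterile soy agar plug on each.

4. Incubate the plates together under the indicator's normal conditions. Read them only if the lawn is confluent, the sterile plug gives no zone and the master gives its familiar large zone.

5. Measure the diameters. Issue stocks whose penicillin-dependent zones are comparable to the master's, and replace those with clearly smaller or absent zones.

6. Record the medium, culture age and dose. Describe a rejected stock as falling below the production standard, since the test does not establish that it makes nothing.

Zones do not identify a compound. If chemical confirmation is required for a new stock, analyse an imidazole-derivatized aqueous extract by HPLC.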